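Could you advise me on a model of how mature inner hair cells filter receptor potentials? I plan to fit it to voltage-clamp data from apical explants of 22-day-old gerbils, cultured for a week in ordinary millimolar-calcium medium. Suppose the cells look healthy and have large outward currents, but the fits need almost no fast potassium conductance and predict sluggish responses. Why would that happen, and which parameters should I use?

Fitting every healthy-looking cell assumes that survival means maturity. These cells actually lose fast BK current by about day 5 while their slow current persists, so your model would describe regressed cells.

Millimolar calcium suppresses resting transduction, which helps maintain BK current, at least partly through depolarisation. Explant stress may contribute.

Compare current near −25 mV at 0.7 ms with acute tissue and equally old untreated cultures. If you need cultures, buffering calcium to about 40 µM with 2.2 mM HEDTA retains BK longer. Take your mature parameters from acute recordings.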